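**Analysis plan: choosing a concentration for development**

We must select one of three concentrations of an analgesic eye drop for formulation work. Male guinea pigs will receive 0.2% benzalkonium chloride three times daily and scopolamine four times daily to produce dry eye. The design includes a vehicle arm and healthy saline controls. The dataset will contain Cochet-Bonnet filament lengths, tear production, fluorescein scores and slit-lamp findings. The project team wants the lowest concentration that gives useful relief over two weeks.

Most analysts would first rank the concentrations by change from a baseline taken after a week or so of induction. That baseline risks capturing acute injury, which leaves these corneas nearly numb around day 10. They become hypersensitive by day 21 under the same exposure. Every arm could therefore appear to worsen, and a concentration that delayed healing could rank best.

We will proceed as follows.

1. Baseline will be day 21. Earlier examinations will document induction and support veterinary decisions under agreed humane endpoints.
2. Randomization will require persistent dry eye, largely resolved edema and ulcers, and blinking at longer filament lengths than controls. Other animals will receive a welfare review and later retesting.
3. Treatment will cover days 22 to 35, with both inducing agents maintained.
4. We will average each animal's eyes and compare day 35 lengths with concurrent vehicle values, adjusting for baseline and flagging readings at the 60 mm ceiling.
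5. We will select the lowest concentration that moves thresholds convincingly toward normal without corneal deterioration.

Support for this timing is thin, so selection also requires confirmation that our vehicle animals stayed hypersensitive.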